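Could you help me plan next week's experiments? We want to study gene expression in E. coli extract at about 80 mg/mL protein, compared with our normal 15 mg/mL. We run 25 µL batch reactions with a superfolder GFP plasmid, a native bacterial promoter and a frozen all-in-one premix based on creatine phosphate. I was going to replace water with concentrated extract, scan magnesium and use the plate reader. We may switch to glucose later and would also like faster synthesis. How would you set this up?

The key change is to raise nucleoside triphosphates (NTPs) along with the extract. With your present premix, you could lose well over half your yield, and magnesium alone is unlikely to bring it back.

1. Assay the extract's protein, excluding RNA, and calculate final concentrations from that value.
2. Remake the premix without NTPs. Prepare them separately, with 1× meaning 1 mM each of ATP and GTP and 0.67 mM each of CTP and UTP in the reaction.
3. Use 80 mM creatine phosphate, 0.4 mg/mL creatine kinase and about 14 mM added magnesium. Run 1×, 2× and 3× NTPs at both 15 and 80 mg/mL. Your best first guess at 80 is 2×. High NTPs inhibit dilute extract, so neither optimum can stand in for the other.
4. If yield is still increasing at 3×, go on toward 6×. Redo the grid for glucose, which has its own optimum.
5. Scan magnesium around the best NTP level, including what the extract contributes. Every additional 1× brings about 3.3 mM of magnesium-binding nucleotide.
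6. Run unboiled samples on SDS-PAGE and quantify the fluorescent band against purified GFP on that gel. Dense extract's autofluorescence would distort plate readings.
7. Confirm on separate days that added NTPs help at 80 mg/mL and that the optimum is higher there. Aim for a yield approaching your normal one.
8. For speed, dialyze through a 10 kDa membrane against about 30 volumes of stirred feed. Titrate NTPs afresh from 1×, since dialysis reduces the requirement, and expect variable yields.

Why this works is unsettled. ATP or ADP alone can also help, so a simple shortage of transcription substrates is unlikely. The amounts rest on one extract preparation method and one reporter, so let your own grid decide.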